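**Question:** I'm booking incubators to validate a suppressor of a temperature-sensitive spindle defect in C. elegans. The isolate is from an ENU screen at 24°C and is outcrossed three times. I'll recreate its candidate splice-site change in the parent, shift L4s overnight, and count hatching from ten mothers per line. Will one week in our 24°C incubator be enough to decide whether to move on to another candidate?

**Best answer:** Your schedule rests a final decision on one level of stringency, carried over from a different subject. Systems differ in what they need to produce any signal, so a capable one can sit at background. People who tag proteins with the enzyme UltraID meet this when a cell-line biotin pulse gives blank blots in primary T cells, which label once given more biotin and time.

For you, the carried-over condition is 24°C. Selection there acted on every variant in the isolate, and three outcrosses needn't have removed those that helped. Your week could end with dead embryos and a switch away from the correct candidate.

Book two rounds, because a real suppressor on its own may show almost nothing at the screening temperature and clear rescue just 0.5°C below. Missing helpers are the probable reason, and the offset isn't universal. While the edits are being made, step the parent down by half degrees to find where survivors appear. Then reserve space at every step through that point, provisionally 24, 23.5 and 23°C. Fix those conditions before scoring, and run parent, isolate and edited lines together at each, with identical shifts.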